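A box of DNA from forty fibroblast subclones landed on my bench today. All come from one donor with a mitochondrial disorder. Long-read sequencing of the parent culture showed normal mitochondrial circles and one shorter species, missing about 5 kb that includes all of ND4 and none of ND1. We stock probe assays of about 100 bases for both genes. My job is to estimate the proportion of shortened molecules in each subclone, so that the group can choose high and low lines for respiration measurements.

A damaged genome lowers a qPCR ratio only if the damage interrupts the stretch being amplified. So before trusting two little targets, I should ask whether any molecule I need to count could have its lesion somewhere else.

That is the trouble with HPV integration in clinical specimens. The circle opens at different places in different patients, and a short E2 assay reads normal whenever the disruption misses it. There I would span E1 through L1 with long, adjoining amplicons and look for a drop in any one.

My subclones, however, descend from a culture with one mapped deletion. Every shortened molecule lacks the ND4 target, and both species keep ND1. Walking amplicons around the circle would only rediscover what the sequencing has shown.

The stock assays will do. I will run them in triplicate, convert to copies with a standard curve for each, and calculate the deleted fraction as 1 − ND4/ND1. Healthy fibroblast DNA should give a ratio near one. Then I can rank the subclones and hand over those at either end.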